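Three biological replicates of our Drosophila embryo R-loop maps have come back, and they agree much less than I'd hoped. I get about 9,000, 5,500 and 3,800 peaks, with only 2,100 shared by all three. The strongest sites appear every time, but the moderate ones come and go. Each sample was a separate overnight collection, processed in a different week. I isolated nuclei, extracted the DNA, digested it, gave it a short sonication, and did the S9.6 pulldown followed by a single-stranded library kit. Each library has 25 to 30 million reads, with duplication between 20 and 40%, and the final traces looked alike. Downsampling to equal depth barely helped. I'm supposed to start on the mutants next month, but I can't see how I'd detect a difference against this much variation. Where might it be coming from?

My best bet is embryo age. Overnight collections mix stages with very different transcription, and older embryos contribute far more nuclei, so small shifts in laying change the map. Variable pulldown efficiency comes a close second, and peak thresholds exaggerate both.

To separate them, count reads over the union of all peaks and plot the replicates against each other.

- If the variable sites follow developmental expression, suspect staging. Compare them with the modENCODE time course, looking for late cuticle and muscle genes moving together. The fix is to discard a one-hour pre-lay, collect for two hours, and age at 25°C. DAPI-stage an aliquot each time, especially as mutants may develop more slowly.
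- If the smaller peak sets mostly sit inside the largest, suspect enrichment, particularly if the 3,800-peak library has the highest duplication and lowest fraction of reads in peaks. Use one antibody lot and fixed amounts, such as 10 µg S9.6 per 4 to 5 µg DNA. Keep extraction and sonication identical, since hybrids can be lost during either. Free RNA also competes for S9.6, but avoid low-salt RNase A, which destroys hybrids.
- If signal correlates well and the missing peaks are visible just below threshold, the data are better than the overlap suggests. Test counts over consensus regions with DESeq2 or DiffBind, which is how you should compare the mutants anyway.

Similar final traces only tell you that the library sizes matched.

This month, I'd freeze three timed collections and process them together, splitting one in two before nuclear isolation. Run qPCR at two strong, three moderate and two negative sites, with RNase H controls. Disagreement between the halves points to handling, while disagreement only between collections points to the embryos.

For the mutants, process controls alongside them in every batch, include batch in the model, and add a fixed proportion of one mammalian DNA preparation to track recovery. If moderate sites remain noisy, a fourth or fifth replicate will help more than deeper sequencing.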